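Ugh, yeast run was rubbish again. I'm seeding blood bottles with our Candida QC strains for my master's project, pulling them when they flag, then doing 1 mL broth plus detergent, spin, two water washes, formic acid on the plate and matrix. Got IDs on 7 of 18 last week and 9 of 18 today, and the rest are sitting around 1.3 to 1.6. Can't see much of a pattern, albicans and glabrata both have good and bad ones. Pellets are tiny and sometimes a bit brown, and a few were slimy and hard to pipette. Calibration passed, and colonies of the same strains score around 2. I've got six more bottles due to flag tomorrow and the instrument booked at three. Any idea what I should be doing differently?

Most likely you have too little yeast and too much blood in those pellets. Yeasts flag at much lower counts than bacteria, and on-plate formic acid is marginal for them. Brown suggests leftover haemoglobin, and slime is probably DNA from blood cells.

Tomorrow, mix each bottle well, because yeasts settle, and take 5 mL. Scale up your detergent to match, lyse for five minutes and spin at about 3,000 g for ten. Transfer to a microtube and wash twice with 1 mL water, spinning at 13,000 g for two minutes. If it's still brown or slimy, pipette it thoroughly in 1 mL of 0.1% SDS and repeat the washes. Remove supernatants by pipette, as these pellets slip easily.

Then do a tube extraction. Resuspend in 300 µL water, add 900 µL ethanol, spin, remove every drop and air dry. Add 10 to 20 µL of 70% formic acid, leave five minutes, add equal acetonitrile and spin. Spot 1 µL in triplicate, dry and add matrix. Start by one o'clock.

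Run your old method alongside, and leave early flaggers incubating until you start, recording the extra time. If clean pellets still fail, Gram stain a little. Sparse yeast calls for more broth, while plentiful yeast calls for bead beating during extraction. Plate each bottle too, so you have colonies to fall back on.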